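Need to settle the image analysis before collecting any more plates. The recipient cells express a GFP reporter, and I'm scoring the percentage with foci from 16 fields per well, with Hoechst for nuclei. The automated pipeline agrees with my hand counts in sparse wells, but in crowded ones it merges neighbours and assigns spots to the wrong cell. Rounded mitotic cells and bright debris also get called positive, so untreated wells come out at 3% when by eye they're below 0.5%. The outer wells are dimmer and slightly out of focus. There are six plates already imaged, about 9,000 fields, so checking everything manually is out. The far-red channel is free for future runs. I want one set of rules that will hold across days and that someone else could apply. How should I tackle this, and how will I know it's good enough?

Fix segmentation first, then freeze the rules.

1. Apply flat-field correction and reject blurred fields using a fixed focus threshold.
2. Segment with Cellpose on Hoechst plus diffuse GFP, excluding ambiguous cells.
3. Exclude mitotic and dead cells by nuclear intensity and shape. Call foci by size and local contrast within cell masks.
4. Tune on 50 fields, then validate against blinded counts of 50 others spanning plates, densities and edges.

I'd accept untreated wells below about 0.5% (check several thousand cells), precision and recall above 90%, and no error trend with density or day. Check that exclusions don't differ by treatment, and have a colleague reproduce the results.

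For future plates, add far-red CellMask, seed more sparsely, autofocus every field, fill outer wells with PBS and include both controls.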